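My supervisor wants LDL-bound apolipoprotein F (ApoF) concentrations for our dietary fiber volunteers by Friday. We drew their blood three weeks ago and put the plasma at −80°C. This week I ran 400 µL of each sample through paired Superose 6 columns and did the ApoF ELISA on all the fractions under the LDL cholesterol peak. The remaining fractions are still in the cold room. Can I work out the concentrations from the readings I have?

Use your LDL readings as they stand. Multiply each fraction's ApoF concentration by its volume, add the amounts across the LDL peak, and divide by 0.4 mL.

Extra fractions matter when plasma has spent many months at −80°C, because ApoF gradually moves off LDL into a peak near 96 kDa that must be added back. Your plasma was frozen for three weeks at most, and the distribution holds for at least two months. You can therefore report these concentrations without correction or further plates.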